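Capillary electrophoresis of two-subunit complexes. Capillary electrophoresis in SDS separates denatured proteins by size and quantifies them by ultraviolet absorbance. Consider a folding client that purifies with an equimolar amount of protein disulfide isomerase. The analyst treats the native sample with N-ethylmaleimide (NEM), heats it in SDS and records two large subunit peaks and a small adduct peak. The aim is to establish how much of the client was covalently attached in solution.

The adduct peak gives only a minimum. The isomerase's resolving cysteine, the second in its active site, appears to be sheltered from NEM until unfolding lets it cleave the intermolecular disulfide. Most of the adduct can therefore vanish before injection, whatever the NEM dose or incubation time. Replace that cysteine with alanine, one active site at a time, and analyze the complexes in parallel. Equimolar purification plus a much larger adduct peak at the same position points to bond loss. Report stoichiometry and both linked fractions, since the mutation can also stabilize short-lived bonds.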